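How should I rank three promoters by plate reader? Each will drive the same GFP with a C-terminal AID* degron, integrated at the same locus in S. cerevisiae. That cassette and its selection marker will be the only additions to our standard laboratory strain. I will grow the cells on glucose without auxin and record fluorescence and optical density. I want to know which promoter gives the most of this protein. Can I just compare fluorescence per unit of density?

Yes, you can, after subtracting background in the usual way.

There is a circumstance in which an untreated degron reporter reads low. When budding yeast expresses plain rice TIR1, C-terminally tagged GFP drops by about 30% even without auxin. The Skp1-TIR1 fusion avoids that loss but depletes the reporter more slowly once auxin is added. People setting up depletion therefore compare both receptors, alongside receptor-free and untagged controls.

Your strains, however, contain only the reporter cassette and a marker. TIR1 is a plant protein that yeast doesn't have unless you supply it, so there is no receptor to cause that loss. The tag might have some effect of its own, but all three strains carry the same one, and the tagged protein is what you want to measure.

The ordinary procedure will do:

1. Grow several independent transformants for each promoter in the same medium. Include the parent strain without GFP, and some wells of medium alone.
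2. Read them at comparable densities in log phase, using one gain setting and staying within the instrument's linear range.
3. Subtract the medium-only readings from both fluorescence and optical density.
4. Divide corrected fluorescence by corrected density for each well.
5. Subtract the parent strain's value to remove the cells' own fluorescence.
6. Average the transformants for each promoter, and compare the differences between promoters with the spread among transformants.

Don't scale the readings up to allow for a 30% loss, because that would correct for something that isn't happening in your cells. Building receptor strains would add nothing to this question either. Rank the promoters by their background-corrected fluorescence per unit of density, and take the highest.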